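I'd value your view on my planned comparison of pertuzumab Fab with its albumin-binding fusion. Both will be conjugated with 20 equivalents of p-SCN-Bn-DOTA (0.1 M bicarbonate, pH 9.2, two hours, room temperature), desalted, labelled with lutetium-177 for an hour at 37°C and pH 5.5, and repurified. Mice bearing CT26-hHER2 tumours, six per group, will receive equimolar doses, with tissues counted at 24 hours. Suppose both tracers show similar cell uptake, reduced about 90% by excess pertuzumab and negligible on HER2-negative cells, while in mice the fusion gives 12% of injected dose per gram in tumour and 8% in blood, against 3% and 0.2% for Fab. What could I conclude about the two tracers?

If this comparison misled me despite good controls, I would first look back at the conjugation. Random lysine modification could obstruct the HER2 binding site, and twenty equivalents sounds like a lot, although typically only a few chelators attach. To manufacture a fourfold difference, it would have to damage the Fab much more than the fusion. They share a binding site, and the labelled products show similar, blockable, HER2-dependent uptake. Some equal loss of affinity could go unnoticed, but that is unlikely to change the ranking.

The cell assay cannot see whether DOTA damaged the albumin-binding portion. The mice answer that, though: fortyfold more activity in blood at 24 hours is what I would expect from working albumin binding. Released lutetium is a poor alternative explanation, since DOTA holds it tightly and free metal mostly ends up in bone and liver.

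I also wonder how much tumour signal is simply carried there with albumin. If blood makes up roughly 5% of the tumour, it contributes about 0.4% of the dose per gram, far short of the nine-point gap. Leakage into the tumour interstitium could add a few points, again as a rough estimate. That is real delivery and would not overturn the ranking, but it limits how much of the gain I could assign to HER2 binding.

I would conclude that both tracers retain specific HER2 binding, and that the fusion circulates much longer and puts about four times as much activity in the tumour at 24 hours. The Fab gives much better contrast, with a tumour-to-blood ratio of 15 against 1.5. Quantifying the HER2-specific share in mice would take a blocked group or HER2-negative tumours, and choosing the better therapeutic would take a time course with kidney and marrow dosimetry.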